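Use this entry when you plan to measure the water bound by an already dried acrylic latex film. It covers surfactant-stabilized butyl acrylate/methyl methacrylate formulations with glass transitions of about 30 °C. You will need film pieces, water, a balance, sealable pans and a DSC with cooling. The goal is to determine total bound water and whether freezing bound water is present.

1. Weigh each piece dry, including some companion pieces. All water contents depend on these masses.

2. Immerse them in excess water for about a week. This step matters most, because uptake takes days. Film wetted in the pan and run promptly shows less total bound water and no freezing bound peak, even at −60 °C. A few homogenizing cycles do not make up the time.

3. Weigh the companions daily. A week reveals the peak but does not guarantee equilibrium, so do not call the result an equilibrium value if they are still gaining.

4. Reweigh each test piece at loading and seal the pan. Its gain over the dry mass is its total water.

5. Scan between −60 and 60 °C at 5 °C/min and read the cooling trace. Supercooled free water freezes near −20 °C and freezing bound water near −45 °C, so stopping at −30 °C misses the second peak even after soaking.

6. Subtract free water from total water. This gives total bound water, including the part that does not freeze.

7. Contact time affects the answer, so enter the days of immersion on the result sheet.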